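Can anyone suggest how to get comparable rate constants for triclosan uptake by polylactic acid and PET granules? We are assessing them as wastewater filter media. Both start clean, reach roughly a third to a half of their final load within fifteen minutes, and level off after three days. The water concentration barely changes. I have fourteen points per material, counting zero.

**Best answer**

So much uptake within fifteen minutes, followed by days of climbing, suggests a fast transient while diffusion layers form inside the plastic. An exponential forced through zero can then exaggerate k up to about tenfold, unequally between materials, and swap their order despite fitting nicely.

Use q = qe − (qe − q0)exp(−kt), fitting k, the final load qe and the intercept q0. Crucially, leave out your zero point. Although the granules started clean, q0 has to represent that early jump, and including (0,0) would drive k back up.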